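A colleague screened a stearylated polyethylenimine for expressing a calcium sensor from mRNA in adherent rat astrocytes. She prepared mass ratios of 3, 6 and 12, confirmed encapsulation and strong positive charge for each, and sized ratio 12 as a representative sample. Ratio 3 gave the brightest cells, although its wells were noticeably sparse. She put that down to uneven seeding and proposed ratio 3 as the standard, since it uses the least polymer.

The only diameter comes from ratio 12, while the bright, sparse wells received ratio 3. Size cannot be carried across that gap. With lipid-modified polycations, enough polymer to encapsulate RNA may be too little to keep particles dispersed, even above +40 mV. Aggregates probably sink onto the cells and deliver a larger dose, which could explain both the brightness and the missing astrocytes.

She should size every ratio after the incubation she actually uses, ideally also in astrocyte medium, and measure viability in evenly seeded wells. If ratio 3 is around a micron or larger, she should remake it near pH 5.4 without changing either ingredient's dose, and run buffer-only and polymer-only controls alongside. A fall in diameter with a recovery in viability would implicate aggregation, although acidity can have other effects.

The standard should be a dispersed, well-tolerated preparation that gives usable calcium recordings, even if it is dimmer. Ratio 6 is the first alternative to check. Evidence across carriers and cell types is thin, so her own measurements must decide.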